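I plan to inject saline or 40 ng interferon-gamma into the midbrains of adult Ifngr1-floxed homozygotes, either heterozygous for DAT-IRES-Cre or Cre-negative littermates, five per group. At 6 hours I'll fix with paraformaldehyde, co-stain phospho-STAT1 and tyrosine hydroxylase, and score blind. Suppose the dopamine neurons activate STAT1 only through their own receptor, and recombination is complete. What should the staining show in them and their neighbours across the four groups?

Both saline groups should show little or no nuclear phospho-STAT1. In Cre-negative mice given interferon-gamma, it should appear in tyrosine hydroxylase-positive neurons and their neighbours around the injection. In Cre-positive mice given interferon-gamma, the dopamine neurons should stay at baseline while nearby glia and non-dopamine neurons still stain.

DAT-driven Cre removes Ifngr1 from the dopamine neurons, and you have assumed that they have no other route to STAT1 activation. Their neighbours keep the receptor, so they confirm within each section that cytokine delivery and staining worked.

Could the Cre allele or lifelong deletion disturb the neurons enough to mislead you? They would have to disappear, lose tyrosine hydroxylase or become unable to signal for some unrelated reason. The IRES insertion can modestly lower transporter expression, but heterozygotes retain readily identifiable dopamine neurons, and these cells are not expected to need the receptor to develop. Your Cre-positive saline group would also expose any gross change. Blank nuclei in those neurons, surrounded by responding cells, would therefore reflect loss of their own receptor.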